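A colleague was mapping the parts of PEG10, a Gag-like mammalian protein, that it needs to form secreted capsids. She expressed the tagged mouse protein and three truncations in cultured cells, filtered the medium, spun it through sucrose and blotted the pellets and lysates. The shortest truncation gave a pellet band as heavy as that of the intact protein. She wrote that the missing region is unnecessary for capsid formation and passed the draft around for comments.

The blot shows that the truncation leaves cells in something that sediments. Protein clumped on shed membrane could also pass the filter and cross the sucrose, so even a heavy band is compatible with there being no capsids.

Her claim needs electron microscopy. She should repeat the transfections independently, including intact PEG10 and empty vector, fix the cells at harvest, and search thin sections of the cell surface, cytoplasm and extracellular space. The intact protein will show what a proper capsid looks like in her system. Matching shells released by the truncation would support her conclusion. If she finds only dense patches, she should image the pellet as well, since sections can miss rare particles. If neither contains shells, the region is needed for recognizable capsids under her conditions, possibly just for correct folding.

This warning rests on limited evidence from HIV-1 Gag, and her images will tell her whether it applies to PEG10. For now, the draft should say that the truncation is released in pelletable form and that capsid formation is undetermined.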